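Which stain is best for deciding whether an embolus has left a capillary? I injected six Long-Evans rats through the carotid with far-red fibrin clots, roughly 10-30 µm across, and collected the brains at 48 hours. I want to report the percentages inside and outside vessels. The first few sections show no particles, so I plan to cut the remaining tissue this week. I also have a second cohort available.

Use intravenous lectin for perfused lumens and laminin for basement membrane, but change your collection time first. In rats, fibrin of that size can be undetectable anywhere in the brain by 24 hours. Multiday schedules suit mouse clots or plastic beads, so further cutting may find nothing.

If so, state how much tissue you examined and leave the percentages undefined. These brains cannot distinguish clearance from a missed injection or a lost label.

Turn your second cohort into a pilot. Collect right after injection, then try 1, 3, 6 and 24 hours. Fast clearance is only thinly documented and may depend on how clots are made. Mix in a low, known number of contrasting polystyrene beads, and reject brains containing hardly any. Clots per bead, divided by the initial clots per bead, estimates the surviving fraction, although fragments can exaggerate it. Do your location scoring while enough survive.

Early clots followed by beads alone would support clearance, without showing whether it happened inside or outside vessels. To follow extravasation for days, track beads.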